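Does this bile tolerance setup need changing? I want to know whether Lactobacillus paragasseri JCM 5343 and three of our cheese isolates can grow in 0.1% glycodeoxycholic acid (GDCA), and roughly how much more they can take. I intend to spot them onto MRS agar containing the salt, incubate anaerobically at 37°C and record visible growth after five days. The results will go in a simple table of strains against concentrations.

Most people would simply pour plates with 0.1% GDCA and see what grows, and that is the right thing to do here.

GDCA needs extra thought when you follow OD600 in Gifu anaerobic medium (GAM) broth. There, 0.1% seems to turn the liquid gradually solid, although that is based on casual observation only. For such a time course you would check flow in pilot tubes and start at 0.05%. You are scoring growth on agar, which is meant to be solid, and you have no liquid culture to mix or read during the assay. Halving the dose would only leave your question about 0.1% unanswered.

Here is how to run it:

1. Prepare MRS agar with 0.1%, 0.25%, 0.5% and 0.75% GDCA, plus plates with no bile salt. The higher levels tell you how much more each strain can take.
2. Adjust fresh cultures to the same density and spot equal volumes onto each plate, so that inoculum size doesn't bias the comparison.
3. Let the spots dry, then incubate anaerobically at 37°C for five days.
4. Read the plates without bile salt first. Each strain must grow there before its absence elsewhere means anything.
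5. Score growth or no growth at each concentration. Look for actual colonies or a lawn, because cloudiness in the agar can be precipitate. Repeat any plate you cannot score clearly.
6. Record the lowest concentration that prevents growth as the minimum inhibitory concentration. If a strain grows on every plate, record it as above 0.75%.

Expect about 0.25% to stop JCM 5343, while the cheese isolates may differ. You will get an endpoint with no information on growth rate, which is all your table needs. Go ahead with the plates at full concentration.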